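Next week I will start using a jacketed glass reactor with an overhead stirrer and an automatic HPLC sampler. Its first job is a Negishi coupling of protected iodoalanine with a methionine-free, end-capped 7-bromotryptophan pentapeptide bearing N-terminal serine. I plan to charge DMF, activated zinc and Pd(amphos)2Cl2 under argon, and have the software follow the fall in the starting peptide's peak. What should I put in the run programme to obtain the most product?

The most important setting is the solvent. In a reactor, as in a vial, this peptide dissolves poorly in DMF, where such substrates often give little product. DMSO dissolves it and improves coupling.

Have the sampler track product, bromide and debrominated peptide separately, since a falling starting peak also reflects debromination. Use 4.4 equivalents of zinc, 4.0 of iodide and 10 mol% catalyst. Charge neat anhydrous DMSO, add the peptide as an argon-degassed DMSO solution, and programme vigorous stirring at 40 °C for 24–48 hours.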